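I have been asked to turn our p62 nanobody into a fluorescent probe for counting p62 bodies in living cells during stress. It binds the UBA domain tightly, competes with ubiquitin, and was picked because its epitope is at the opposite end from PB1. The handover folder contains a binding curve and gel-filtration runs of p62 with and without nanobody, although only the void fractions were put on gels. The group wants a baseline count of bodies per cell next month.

Before I count anything, I need to know whether the probe takes apart what it labels. A distant epitope does not settle that, because a UBA nanobody can disassemble p62 while PB1 remains intact. Gels of the void alone would miss the resulting complex.

I will repeat the runs with wild-type p62, assembly-defective K7A/D69A and nanobody separately. Then I will titrate nanobody past the p62 subunit concentration, keeping free binder well above the dissociation constant, and collect everything through the free-nanobody peak. If full-length p62 leaves the void and turns up near the mutant, I will check for loss of large particles by negative staining. I cannot call it monomeric from position alone.

In cells, I will immunostain p62 with and without probe expression, each with and without bafilomycin A1. A drop in puncta that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could contribute. Either way, that probe would distort my baseline, and I would need another. Disruption is documented for just one nanobody, so ours may pass, but the counting must wait for these checks.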